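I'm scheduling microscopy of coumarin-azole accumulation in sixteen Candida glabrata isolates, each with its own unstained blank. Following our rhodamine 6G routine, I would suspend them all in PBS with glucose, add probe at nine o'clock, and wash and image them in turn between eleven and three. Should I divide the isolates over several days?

Autofluorescence might differ among isolates, but your blanks cover that. What affects the schedule is that a bioactive probe will be used under another dye's conditions, for unequal times. Borrowed conditions may not permit labelling, and a probe that harms cells can change its own entry as they wait.

In C. albicans, this azole gives no visible labelling in PBS, with or without glucose, and distinguishes strains in rich medium, probably because growth is needed. There, exposure beyond about 150 minutes can increase uptake, probably through membrane damage. For C. glabrata these are suspicions, but you risk mistaking darkness for efflux or, once loading works, queue position for a strain difference.

Spend the first day testing susceptible and high-efflux C. glabrata controls in PBS, PBS with 2% glucose, and YPAD, using 1 µM probe for two hours. Run a time course in whichever medium separates them. Then divide the isolates into batches, each with a susceptible control, and stagger additions so that all get the same exposure, ending before any late rise.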